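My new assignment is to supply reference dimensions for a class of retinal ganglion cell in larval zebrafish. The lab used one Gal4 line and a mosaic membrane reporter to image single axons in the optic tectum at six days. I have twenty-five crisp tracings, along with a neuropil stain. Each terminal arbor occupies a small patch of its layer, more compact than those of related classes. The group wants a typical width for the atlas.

Taking the median would tell me the width in this line. To call it normal, I need to know that carrying the driver leaves growth alone. Twenty-five sharp images cannot tell me, because any effect of the driver could be in all of them.

The hint that drivers can shorten arbors comes from limited observations in flies, with no established cause, so I must check whether it applies here. Retinal axons also normally occupy patches, and these may be perfectly healthy.

First I will express each width as a fraction of the stained layer. I will do the same for familiar cell classes that this line labels, including in crowded larvae, and compare them with their counterparts in other lines. Shrinkage across several classes would point to our line.

Then I will label my class with an unrelated driver, keeping the age, reporter and protocol fixed. I will recognize it by soma, axon route and dendrites, never by compactness. Matching widths can go into the atlas, while larger independent arbors would replace ours. Until then, I will report a single-line measurement that may be too small.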